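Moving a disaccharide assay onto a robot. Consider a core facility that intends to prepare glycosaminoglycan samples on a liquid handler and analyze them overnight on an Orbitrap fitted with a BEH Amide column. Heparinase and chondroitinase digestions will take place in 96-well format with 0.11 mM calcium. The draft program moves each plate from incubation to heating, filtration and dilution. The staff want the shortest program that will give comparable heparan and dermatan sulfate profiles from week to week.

The program needs one more dispensing step. EDTA looks dispensable when heat already denatures the enzymes, yet without it these calcium-containing digests degrade an amide column's separation relatively quickly. With it, separation is maintained. This knowledge derives from routine laboratory practice and lacks a paired comparison. Changing the mass analyzer does nothing to relieve a problem that lies upstream in the chromatography.

The filter must also be specified by material as well as by its fit on the deck. In water/acetonitrile, polypropylene and polyethersulfone plates release abundant PEG-like polymers, which can depress electrospray response. A cellulose plate largely avoids this background.

The facility should therefore program the following sequence. At the end of incubation, the robot adds 10 µL of 25 mM EDTA to each 90 µL digest, making 2.5 mM. Samples are heated at 95 °C for 10 minutes and centrifuged at 3364 × g for 5 minutes. Supernatants pass through a 30 kDa cellulose plate, Millipore MSUN03010, under an identical spin. Filtrates are then mixed 1:1 with acetonitrile in glass inserts for injection.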